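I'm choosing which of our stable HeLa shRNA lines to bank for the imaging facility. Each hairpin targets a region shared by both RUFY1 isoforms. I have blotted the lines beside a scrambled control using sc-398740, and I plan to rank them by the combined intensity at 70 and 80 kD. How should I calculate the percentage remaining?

Rank them on the 80 kD band only. Despite matching short RUFY1 in size, this antibody's 70 kD band in HeLa is non-specific and withstands knockdown, so counting it could make you reject an excellent line.

Keep that band out of every box, including background. Divide the background-corrected upper signal by your loading control, then express it as a percentage of the scrambled ratio. Record this as "long isoform remaining."

Published support is slim, so check that your lower band holds steady as the upper fades. Demonstrating short-isoform loss requires another, validated antibody.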